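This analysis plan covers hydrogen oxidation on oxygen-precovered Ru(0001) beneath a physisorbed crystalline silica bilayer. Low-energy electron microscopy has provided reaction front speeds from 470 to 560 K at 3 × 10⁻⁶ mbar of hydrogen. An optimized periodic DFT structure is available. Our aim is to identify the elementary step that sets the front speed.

Because the bilayer's unknown lateral position can shift a barrier by roughly 0.7 eV, one pathway would be insufficient. We will calculate a fully relaxed series and a series with every film atom fixed at its starting x and y. Heights will remain free so the film can lift. Both will include hydrogen entry and water escape through each silica layer. Each series will supply its own kinetic model, in which we will scale forward and reverse constants together to find what controls front speed. We will accept shared conclusions and present differences as ranges.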